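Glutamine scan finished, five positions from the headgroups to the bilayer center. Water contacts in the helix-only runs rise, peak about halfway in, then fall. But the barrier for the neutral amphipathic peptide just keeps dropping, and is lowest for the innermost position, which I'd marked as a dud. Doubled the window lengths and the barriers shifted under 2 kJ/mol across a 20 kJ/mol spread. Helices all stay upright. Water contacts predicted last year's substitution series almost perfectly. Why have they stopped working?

Most likely, water contacts miss dry disruption. Halfway in, glutamine can still pull water from the interface. At the center it stays dry but can deplete lipid tails, easing crossing. If last year's series varied chemistry at one depth, water and barrier would simply have tracked polarity.

Evidence for this is mixed, so check your helix-only runs. Count tail beads within 2.0 nm of the helix laterally and 0.5 nm of the midplane, against an unsubstituted helix. Differences may be only a few percent, so compare with replica errors.

Glutamine could also hydrogen bond to the arriving peptide or share its water. In your existing barrier-top windows, count glutamine contacts with peptide and water. Direct contacts suggest a handhold, while extra water suggests a shared defect. Use whichever of the three counts tracks the barrier as your predictor.

The trend looks real, though longer windows can miss slow peptide reorientation. Rerun the innermost and halfway positions from the opposite direction, and if the order holds, make the innermost your lead.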